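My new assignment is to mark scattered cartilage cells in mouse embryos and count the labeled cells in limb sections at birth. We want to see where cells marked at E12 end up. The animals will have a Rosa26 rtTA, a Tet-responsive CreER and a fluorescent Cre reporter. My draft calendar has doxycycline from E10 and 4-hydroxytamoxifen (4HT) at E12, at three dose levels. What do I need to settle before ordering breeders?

I need to settle the first day of doxycycline. With both Tet components at Rosa26, retinal ganglion cells show little or no labeling if it begins after roughly E5, however generous the 4HT. Nobody has established that deadline for cartilage, but if it applies, all three of my dose groups could be empty.

So I'll date pregnancies by plugs and try three starts: E0, E2–E4 and my original E10. All get the same doxycycline concentration and one identical 4HT injection at E12. The middle start can give sparse labeling in retina, depending on dose, though some regimens yield nothing. My limbs will need their own calibration.

Each start also gets litters without 4HT. Exposure from conception permits some uninjected recombination in retina, and that would spoil my claim that cells were marked at E12. If controls contain cells, I'll try less doxycycline or a later start within the early window, then see whether useful labeling remains.

I'll order pilot breeders only, and keep whichever start gives countable cells with clean controls.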